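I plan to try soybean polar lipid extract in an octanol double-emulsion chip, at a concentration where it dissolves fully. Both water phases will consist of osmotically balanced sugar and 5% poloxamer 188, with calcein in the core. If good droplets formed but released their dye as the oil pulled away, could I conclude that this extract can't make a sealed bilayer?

Undissolved material is the obvious suspect with an extract, but you're working below its solubility limit.

Your test, however, judges a material by one route of assembly, using an additive level inherited from other conditions. Films can fail during assembly even when they'd be stable afterwards, and excess surfactant may promote this by creating imbalances in tension.

With defined lipids and no glycerol, 5% poloxamer can cause rupture at exactly that stage, though it works routinely in some labs and the disagreement is unresolved. Your solutions lack glycerol too. Whether soybean lipids respond similarly needs testing, but you could be rejecting a perfectly good extract.

Add a membrane label and compare small batches, one as planned and one with 0.1% w/v poloxamer outside and 0.02% inside. Recovering filled, cap-free vesicles would implicate the surfactant. Capped drops would mean unfinished separation, for which one setup's remedies are confined flow around 1 mm/s, extra anionic lipid, or 2,000 × g for a minute.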